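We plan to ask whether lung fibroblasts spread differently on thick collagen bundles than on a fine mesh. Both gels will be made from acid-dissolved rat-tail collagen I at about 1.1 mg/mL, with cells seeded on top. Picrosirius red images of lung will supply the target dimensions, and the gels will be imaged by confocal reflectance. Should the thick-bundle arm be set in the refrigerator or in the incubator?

The bundle arm will gel at 37 °C with 8 kDa polyethylene glycol (PEG), a crowding agent that can produce lung-sized bundles. Ordinary gelation gives a fine mesh. Gelation at 4 °C may not reproduce the bundles, although evidence on that is thin.

We will dilute 4.5 mg/mL collagen to 2.25 mg/mL with 2× MEM, adjust to pH 7.5 and mix 1:1 with about 400 mg/mL PEG in PBS. Assuming a 2.5 nm hydrodynamic radius, this gives roughly 100% fractional volume occupancy. Gels will set for one hour and receive two PBS washes.

Because that radius is an estimate and collagen preparations vary, a cell-free pilot will cover 0%, 50% and 100% occupancy in triplicate. The same ridge-detection analysis will measure fiber length and width in gels and tissue.

Bundled gels can be about five times stiffer, so we will measure stiffness and will not attribute spreading to architecture alone. We will adopt the condition with evenly distributed bundles closest to lung, provided stiffness and cell viability are acceptable.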